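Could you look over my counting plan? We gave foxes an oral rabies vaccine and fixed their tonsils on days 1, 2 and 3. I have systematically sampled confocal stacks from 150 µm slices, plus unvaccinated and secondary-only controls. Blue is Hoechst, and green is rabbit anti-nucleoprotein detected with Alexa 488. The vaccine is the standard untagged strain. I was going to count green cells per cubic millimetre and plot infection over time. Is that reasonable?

Yes, go ahead. Green counts cause trouble when the colour comes from virus-encoded GFP, because from day 2 some fox tonsil cells are rich in nucleoprotein yet show no reporter fluorescence. Your green signal is the nucleoprotein stain itself, so you are already counting the appropriate marker.

Use your two controls to fix a threshold, and apply it to images acquired with matching settings. Hide the collection day from whoever does the scoring. Accept a cell when it has a nucleus and cytoplasmic staining above threshold, looking for the typical inclusions. Flag loose debris and signal restricted to phagosomes. With slices this thick, also check that staining reaches the middle, and follow cells through the stack so that each is counted once.

Divide each fox's total by all the volume you examined, including stretches without infection, and plot the individual animals against day. You can read that curve as the density of infected, antigen-positive cells. If you later want to say that they are still producing virus, you will need a separate assay.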